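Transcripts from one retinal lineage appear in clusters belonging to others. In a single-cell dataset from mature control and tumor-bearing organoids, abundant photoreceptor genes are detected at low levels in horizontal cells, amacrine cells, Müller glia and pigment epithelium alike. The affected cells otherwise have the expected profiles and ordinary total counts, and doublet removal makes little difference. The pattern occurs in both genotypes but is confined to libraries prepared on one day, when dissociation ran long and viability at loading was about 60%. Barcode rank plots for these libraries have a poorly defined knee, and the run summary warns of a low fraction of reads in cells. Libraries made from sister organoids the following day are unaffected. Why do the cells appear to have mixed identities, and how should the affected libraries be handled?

This is ambient RNA contamination. Fragile photoreceptors lysed during the long dissociation, and their transcripts entered droplets containing other cells.

1. Confirm that photoreceptor transcripts dominate the empty droplets.
2. Run CellBender on each unfiltered matrix, checking cell calls given the poor knee. SoupX is a good alternative.
3. Repeat quality filtering and clustering. Photoreceptor genes should fade from glia but persist in photoreceptors, matching the next day's libraries. Integration alone will not remove contamination.
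4. Include preparation day in pseudobulk comparisons, and verify conclusions using only clean libraries, especially cell proportions, since correction cannot restore lost cells.

If contamination persists, exclude those libraries from differential expression. For future preparations, shorten dissociation, wash twice in PBS with 0.04% BSA and aim for over 85% viability.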